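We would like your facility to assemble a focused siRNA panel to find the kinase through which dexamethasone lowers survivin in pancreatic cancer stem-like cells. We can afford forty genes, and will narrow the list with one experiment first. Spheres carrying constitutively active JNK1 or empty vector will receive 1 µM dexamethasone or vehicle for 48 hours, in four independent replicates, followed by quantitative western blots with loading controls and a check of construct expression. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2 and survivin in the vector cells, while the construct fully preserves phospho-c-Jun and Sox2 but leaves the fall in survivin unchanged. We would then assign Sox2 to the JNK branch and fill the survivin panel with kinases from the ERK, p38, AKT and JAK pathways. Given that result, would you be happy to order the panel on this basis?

Your construct would clearly have done something useful. Preserved phospho-c-Jun shows that it remained active despite MKP-1 induction, and preserved Sox2 shows that the activity was sufficient for a downstream response. With four replicates and quantitative blots, I would not blame weak expression or loading for the unchanged fall in survivin. Expression in only a minority of cells is also hard to square with full preservation of the other two signals. Placing Sox2 downstream of JNK is a reasonable working assignment.

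But does restoring JNK1 restore everything that dexamethasone took from the JNK family? MKP-1 can inactivate JNK2 as well, along with JNK3 if your cells express it, and the usual phospho-JNK antibodies do not cleanly separate them. The isoforms share c-Jun as a substrate, yet their other targets and biological effects are not interchangeable. Active JNK1 could therefore keep c-Jun fully phosphorylated while endogenous JNK2 stayed suppressed. If survivin depends on JNK2, you would get exactly the blots you describe.

In that case, a panel drawn only from the ERK, p38, AKT and JAK pathways would omit the kinase you want. It might well produce hits anyway, because survivin is expressed mainly in G2 and mitosis, and many knockdowns that slow proliferation will lower it. You could then spend months on a convincing hit unrelated to the action of dexamethasone. Your four pathways remain sensible candidates, especially as MKP-1 also acts on p38 and ERK. I cannot say that JNK2 is likelier than they are, only that this experiment has not excluded it and that keeping it is cheap.

I would order the panel once three of the forty places have gone to JNK1, JNK2 and JNK3, targeted separately, with JNK1 serving as the comparison and your pathways filling the other thirty-seven. Run it with both vehicle and dexamethasone, since knocking down a kinase that the drug works by suppressing should lower survivin on its own and leave less for the drug to remove.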